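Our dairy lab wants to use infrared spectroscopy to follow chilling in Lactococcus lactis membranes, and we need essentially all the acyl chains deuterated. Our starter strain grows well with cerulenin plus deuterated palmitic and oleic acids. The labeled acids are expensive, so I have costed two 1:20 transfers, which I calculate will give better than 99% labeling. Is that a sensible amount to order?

Order enough for a longer, small-volume pilot first. Your calculation gives an upper limit on labeling, because any chains the cells continue to make are left out of it. With Bacillus subtilis, a realistic allowance for clearance and adaptation is five to eight such transfers. Support for that number is sparse, and it may not carry over to Lactococcus.

Begin by titrating your cerulenin lot until the strain grows only when fatty acids are provided. If no blocking dose allows rescue, this approach will not work for your organism. Use fresh inhibitor for every transfer, and maintain an inhibited control with no fatty acids, avoiding sources such as Tween 80. A growing control signals a failed block, but a stalled one can still be making some lipid.

Above all, check each transfer by GC/MS of the fatty acid methyl esters. Unlabeled chains differ in mass from your supplements, so you can follow their decline directly. Continue until they are below your limit, and revisit the inhibitor if they persist. Size your order from that pilot, then verify the production passages and final harvest in the same way.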